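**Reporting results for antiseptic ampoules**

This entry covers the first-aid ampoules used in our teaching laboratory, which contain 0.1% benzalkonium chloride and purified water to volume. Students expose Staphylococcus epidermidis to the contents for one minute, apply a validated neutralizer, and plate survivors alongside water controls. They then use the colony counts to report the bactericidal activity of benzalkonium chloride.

1. Read the full composition, because excipients such as benzoate can suppress a cationic surfactant and make a product understate its active. These ampoules hold only the active and water, so they already test it alone and there is nothing to add back.
2. Calculate log10(control count / treated count), using identically handled controls to cancel processing losses. If nothing grows, give a lower bound from the detection limit.
3. Report the value as benzalkonium chloride's activity. Include the final concentration, organism and exposure conditions, since potency depends on them.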